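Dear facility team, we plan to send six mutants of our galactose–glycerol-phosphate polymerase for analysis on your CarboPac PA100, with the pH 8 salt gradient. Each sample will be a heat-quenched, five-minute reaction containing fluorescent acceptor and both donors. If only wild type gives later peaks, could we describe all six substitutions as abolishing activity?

Dear colleagues, that claim would rely on one elution time belonging to one compound. Relatives that travel together get pooled under the expected name, much as full-length amyloid precursor protein gets counted as its secreted form on blots. Here, short products would be counted as leftover acceptor, making sluggish mutants look dead.

On our column, the earlier shift from galactose offsets the later shift from glycerol-phosphate, and chains can gain five or more repeats while hardly moving. Please score the mutants on a 25% polyacrylamide gel that resolves known short products, staining with Alcian blue and silver. Look for an acceptor-dependent ladder distinct from acceptor and single-donor controls. Send us any doubtful mutants with just the next required donor, and we can test for a single transfer.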